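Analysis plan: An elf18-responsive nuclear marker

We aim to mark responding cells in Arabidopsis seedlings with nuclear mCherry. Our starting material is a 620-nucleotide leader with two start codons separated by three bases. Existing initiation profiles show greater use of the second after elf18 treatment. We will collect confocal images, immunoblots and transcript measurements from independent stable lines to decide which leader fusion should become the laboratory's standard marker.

Some ribosomes scan past a first start even at rest, so moving that start out of frame will not by itself prevent mCherry production from the second.

Our primary candidate will therefore combine a strong, adenine-rich Kozak context at the first start with a 15-nucleotide spacer and one frameshifting base, giving a 19-base gap. It will retain the entire leader and omit the native downstream coding region, because induction can survive both that omission and the stronger start. Junctions with extra starts or a decoy-frame stop before mCherry will be redesigned.

We will compare this candidate with frameshift-only, context-only and spacer-only constructs under mock and elf18 treatment, expecting that single changes may leave background. In-frame counterparts will serve as positive controls.

Acceptance requires no detectable resting protein by immunoblot and a clear elicited increase without increased mRNA. Dark images alone will not qualify a line.

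Support for this design is qualitative and limited to one leader. If the candidate leaks or responds weakly, we will vary the spacer in three-base steps and adjust context strength.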